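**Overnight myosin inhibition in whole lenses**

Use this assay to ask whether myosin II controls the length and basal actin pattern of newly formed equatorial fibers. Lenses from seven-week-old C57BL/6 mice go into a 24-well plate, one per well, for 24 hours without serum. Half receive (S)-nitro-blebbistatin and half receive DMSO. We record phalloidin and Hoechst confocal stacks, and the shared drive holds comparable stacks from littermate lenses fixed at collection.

1. **Bring FGF2 to 1 ng/mL.** Dilute 1 µg/mL stock 1:1,000 into M199 with 0.1% BSA, 2 mM L-glutamine and antimicrobials. This limits the stray protrusions and disordered packing caused by FGF withdrawal.
2. **Do not substitute explant differentiation medium.** Its FGF2 content is about a hundredfold higher. A rise to only 5–25 ng/mL draws tips closer and removes more protrusions, which can obscure drug responses.
3. **Start the inhibitor at 40 µM.** The customary 50 µM gives abnormal fibers. Keep DMSO equal across wells and at or below 0.2%, and titrate any other blebbistatin separately.
4. **Incubate at 37°C with 5% CO₂, then fix and stain.** Stop at 24 hours, because longer cultures are unvalidated.
5. **Inspect DMSO lenses first.** Our doses have only modest, descriptive support. Match the fulcrum to the littermate stacks and confirm smooth young hexagons with lamellipodia behind them, remembering that even 1 ng/mL may reduce the latter. Resolve mismatches by selecting among 0, 0.5, 1 and 5 ng/mL.
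6. **Examine treated lenses in optical sections.** Shortened fibers and apically shifted nuclei show that the drug acted.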